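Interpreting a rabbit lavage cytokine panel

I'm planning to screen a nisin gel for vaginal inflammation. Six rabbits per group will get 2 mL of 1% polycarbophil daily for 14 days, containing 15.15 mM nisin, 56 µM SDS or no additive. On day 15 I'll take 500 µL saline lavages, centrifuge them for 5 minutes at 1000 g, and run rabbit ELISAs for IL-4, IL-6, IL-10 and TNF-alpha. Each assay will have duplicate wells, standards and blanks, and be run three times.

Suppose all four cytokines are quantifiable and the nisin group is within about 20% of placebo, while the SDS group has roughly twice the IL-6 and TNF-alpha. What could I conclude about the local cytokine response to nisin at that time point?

Your placebo shares the gel, dosing and lavage, so the comparison depends mainly on whether nisin could hide a response. At roughly 50 mg/mL, some could carry over and disturb the ELISAs. However, a day of leakage, lavage dilution and the plate washes should all reduce its influence. To conceal an SDS-sized response, it would have to halve both the IL-6 and TNF-alpha signals while leaving IL-4 and IL-10 looking normal, which is unlikely.

Nisin is also cationic and will bind polycarbophil, so the tissue may see much less free peptide than the nominal concentration. That limits extrapolation to other vehicles, but it is a property of the gel you want to screen. The SDS dose is low for an irritant control, yet the doubling you describe would show that your sampling and assays can detect a rise.

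You could conclude that, after 14 daily doses, this nisin gel produced no appreciable change in day-15 lavage IL-4, IL-6, IL-10 or TNF-alpha relative to placebo, under conditions that detected an SDS response. Report the nisin-to-placebo ratios with their intervals to show how large a change you can exclude. The finding covers these four cytokines at that time, leaving earlier transient responses and epithelial integrity untested.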